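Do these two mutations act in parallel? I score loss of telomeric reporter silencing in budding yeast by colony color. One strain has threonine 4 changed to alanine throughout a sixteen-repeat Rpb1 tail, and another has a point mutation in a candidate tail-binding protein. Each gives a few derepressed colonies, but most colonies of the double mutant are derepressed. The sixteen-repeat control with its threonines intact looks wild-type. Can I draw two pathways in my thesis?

Best answer: Not yet. The native tail has about twenty-six repeats, so your double mutant carries a third mutation, the missing repeats. A cell may tolerate that loss until both the site and the partner are impaired. Two mutations in one pathway can then look strongly synergistic while your control looks perfectly healthy.

Have a full-length tail synthesized with every threonine 4 substituted, and install it at RPB1. Score all eight combinations of length, site and partner in independent cultures. The short, unsubstituted tail with the mutant partner tells you whether shortening alone drives the interaction.

At each length, call the single-mutant frequencies a and b. With negligible background, independence predicts a + b − ab, and epistasis predicts roughly the larger of the two. Show replicate uncertainty, since these predictions are close when few colonies switch.

Draw your figure from the full-length result. Epistasis there supports one pathway. Persistent synergy makes two more plausible, although partial-function alleles in one pathway can also synergize. Evidence for this reversal comes from just one protein pair, so only the rebuilt strains can settle your case.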